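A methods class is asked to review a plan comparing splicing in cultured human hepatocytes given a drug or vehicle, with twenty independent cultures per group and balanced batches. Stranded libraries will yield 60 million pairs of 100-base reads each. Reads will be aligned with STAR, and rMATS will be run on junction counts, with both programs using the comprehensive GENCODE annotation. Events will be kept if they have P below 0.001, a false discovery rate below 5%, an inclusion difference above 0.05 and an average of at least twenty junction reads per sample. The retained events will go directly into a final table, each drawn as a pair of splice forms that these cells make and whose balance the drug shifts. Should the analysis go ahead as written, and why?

The design is strong for detecting changes in junction usage. Twenty independent cultures per group and balanced batches make chance or batch effects unlikely explanations, while stranded libraries largely remove antisense confusion. Limited depth may hide changes in rare transcripts, but the table does not claim to be complete.

It does claim that the cells make both drawn forms, so the issue is whether an event could pass every filter when one form is absent.

A form with no assigned reads in either group is not the problem, because inclusion would stay at zero or one and fail the difference filter. The difficulty is that reads assigned to a form need not support all of it. For a skipped exon, rMATS pools evidence from the upstream and downstream inclusion junctions. If the drug induces a transcript that starts at that exon, only the downstream junction gains reads. Calculated inclusion rises reproducibly, even though no molecule joins the exon to both neighbours. A transcript ending there can do the converse. Similarly, exons labelled mutually exclusive may actually be included together.

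Neither replication nor stricter P values would remove these cases, because the change in counts is real. The twenty-read threshold can be met with one required junction empty. Comprehensive GENCODE offers no guarantee either, since it includes structures from many tissues that these hepatocytes may never make.

The analysis should therefore go ahead, but events should not pass directly into the table. Each should first be checked in the existing alignments for reproducible support at every junction defining each form, with coverage consistent with the drawing, including across any retained intron. Events that fail should be redrawn or reported only as changes in junction usage.

Most well-covered events will probably survive. Some misdrawn ones are likely, although their share cannot be predicted from the plan, and even supported drawings describe local splicing rather than full-length transcripts.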